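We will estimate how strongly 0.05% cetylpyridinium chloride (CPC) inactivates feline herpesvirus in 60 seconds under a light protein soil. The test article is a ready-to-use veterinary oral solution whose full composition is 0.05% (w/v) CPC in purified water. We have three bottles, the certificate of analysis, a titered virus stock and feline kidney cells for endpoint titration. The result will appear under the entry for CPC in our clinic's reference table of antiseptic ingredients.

Attribution. A finished product can understate its active ingredient's potency when other ingredients suppress it, as benzoate does with CPC. In that event, the active has to be tested alone and with the excipients added back. This solution contains only CPC and water, so testing it already measures the active alone. We will run an ordinary suspension test and assign the result to CPC.

Procedure.

1. Confirm the concentration against the certificate and record the pH of each bottle.
2. Combine virus, protein soil and solution in fixed proportions, recording the temperature and final CPC concentration. Prepare a parallel control with purified water in place of the solution.
3. At 60 seconds, end contact by passing both mixtures through size-exclusion spin columns.
4. Compare untreated virus before and after a column to measure recovery. Apply column-processed solution without virus to the cells to check residual cytotoxicity. Use these checks to set the largest measurable reduction.
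5. Titrate the treated and control samples on the same batch of cells.
6. Complete three independent runs on separate days, using one bottle for each.

Analysis. For each run, we will calculate log reduction as log10(control titer / treated titer), using the column-processed control. We will present the individual values with their mean and standard deviation. If a treated sample contains no detectable virus, its reduction will be given as a lower bound and will not be averaged as though it were exact. A run can demonstrate a 4 log10 reduction only if its measurable range extends at least that far.

Reporting. The table will list the result as the activity of CPC in water against this virus at the stated concentration, pH, soil load and contact time. The entry will make no claim about how long activity lasts in an animal's mouth.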